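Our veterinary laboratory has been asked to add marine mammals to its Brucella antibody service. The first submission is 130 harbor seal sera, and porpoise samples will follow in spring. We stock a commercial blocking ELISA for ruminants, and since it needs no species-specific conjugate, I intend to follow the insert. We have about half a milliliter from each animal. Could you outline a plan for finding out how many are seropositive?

The serum dilution on your insert was chosen for ruminants. A blocking assay counts anything that hinders its own antibody as inhibition, so concentrated serum from another species can read positive without any exposure. In dolphins, livestock settings can misclassify as many as a fifth or so of unexposed animals. A 1:20 dilution is provisionally supported for dolphins with INgezim Brucella Compac 2.0, but seals and porpoises each need their own titration.

1. Obtain positive sera from culture-confirmed animals of the species you will test.
2. Obtain dozens of negative sera from animals under human care with no wild contact, no compatible illness and earlier negative serology. Stranded animals of unknown status cannot serve, because their reactions might be real.
3. Run both panels in duplicate at final dilutions of 1:5, 1:10, 1:20 and 1:40, alongside the kit controls.
4. Convert optical density (OD) to percent inhibition with 100 × (1 − sample OD / negative control OD). Plot both panels at every dilution and mark the kit's cut-off.
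5. Set aside dilutions at which any known negative reads positive. From the remainder, take the one detecting the most confirmed positives, since diluting too far loses real antibody signal.
6. Check your choice on separate reference sera if available, and give confidence intervals for sensitivity and specificity.
7. Test the submissions at that dilution.

If confirmed positives are scarce, label the setting provisional and warn clients that weak or early responses may escape detection. Degraded carcass sera may also behave differently from your captive negatives.

Report reactors as having evidence of exposure, even when Rose Bengal is negative, because that test can miss infected animals. Confirming infection requires culture and PCR.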